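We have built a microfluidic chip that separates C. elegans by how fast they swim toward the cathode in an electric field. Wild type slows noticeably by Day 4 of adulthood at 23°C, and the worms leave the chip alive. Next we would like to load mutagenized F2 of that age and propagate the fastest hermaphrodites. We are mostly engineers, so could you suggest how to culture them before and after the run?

Prepare them for breeding days before the run. Counting from egg preparation, keep them on seeded plates containing 25 µM FUdR, a DNA synthesis inhibitor, from hour 48 until hour 72 only. Wash them onto drug-free plates, run the chip at hour 144, and house the fastest with unmutagenized Day 1 males.

Hermaphrodites this old have little sperm left. Adding males is the obvious remedy, but the early pulse can yield more offspring than that alone. As the evidence is sparse, confirm it by counting progeny from treated and untreated wild type, mated after passing through your chip.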